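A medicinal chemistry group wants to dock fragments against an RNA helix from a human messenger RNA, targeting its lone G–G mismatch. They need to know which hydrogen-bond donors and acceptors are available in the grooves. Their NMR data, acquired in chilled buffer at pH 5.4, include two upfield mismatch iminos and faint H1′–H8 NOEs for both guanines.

Most people would build an anti–anti receptor with both iminos bonded. Yet guanines swapping syn and anti roles produce these same observations: exchange broadens the syn NOE, and cold acid preserves an exposed imino beside the bonded one. That receptor could therefore present the wrong groove atoms.

Begin instead with interconverting Hoogsteen orientations. Because only the anti partner donates its imino, installing N1-methylguanosine should lock the substituted partner syn. Look for its C8 about 4 ppm downfield of anti guanines, with surviving iminos essentially unchanged. If confirmed, dock against both unmethylated orientations separately.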